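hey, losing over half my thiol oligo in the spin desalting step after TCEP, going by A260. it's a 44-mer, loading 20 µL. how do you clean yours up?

I'd switch to ethanol precipitation, which usually recovers a 44-mer well and lets you choose the final concentration. Bring your 20 µL to 100 µL with water, add 10 µL of 3 M sodium acetate at pH 5.2 and 300 µL of cold ethanol, and leave it at −20 °C for an hour. Spin at top speed for 20 to 30 minutes in the cold, wash twice with cold 70 to 80% ethanol, and dry briefly. Below about a nanomole, add 10 to 20 µg of glycogen as carrier. Resuspend in degassed coupling buffer and use it straight away, since the thiol reoxidises.

Your column loss is most likely down to the cutoff or the small load. A 44-mer is about 14 kDa, so use G-25 or a 6 to 7 kDa resin, as larger-pore resins can hold on to it. Also, 20 µL is below the working range of many 0.5 mL columns. Dilute to 50 to 100 µL, within the maker's range, or add the recommended buffer chaser. To check, put another 30 µL of buffer through a used column and measure it separately. If DNA comes off, it was left in the bed, though that fraction may contain TCEP too.

Make sure the loss is real by comparing concentration times volume before and after, with each reading blanked against its own buffer. If you want something quicker than precipitation, a silica kit made for oligos, such as Zymo's Oligo Clean & Concentrator, suits this volume. Ordinary PCR cleanup columns will lose much of a 44-mer.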